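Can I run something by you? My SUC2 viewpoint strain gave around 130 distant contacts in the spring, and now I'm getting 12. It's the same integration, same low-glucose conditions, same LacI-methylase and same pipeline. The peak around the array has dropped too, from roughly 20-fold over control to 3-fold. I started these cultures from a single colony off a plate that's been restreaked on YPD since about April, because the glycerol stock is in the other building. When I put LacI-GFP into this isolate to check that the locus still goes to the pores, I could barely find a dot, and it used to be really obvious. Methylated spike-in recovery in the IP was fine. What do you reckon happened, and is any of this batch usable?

Your LacO array has almost certainly shrunk. The repeats recombine during passaging, and picking a single colony can fix a shortened version. Fewer operators would explain both the faint dot and the weaker methylation, while the good spike-in recovery clears the IP.

Fetch the glycerol stock and compare several colonies with your current isolate by Southern blot, cutting just outside the array. A full 256-copy array is about 10 kb. Dot brightness with LacI-GFP makes a quick first screen, but junction PCR won't reveal lost repeats. Do the experiment in cells without LacI-GFP, since it competes with the methylase. If the stock is short too, retransform with a plasmid whose insert size you've checked. In the unlikely event that the current array is intact, check LacI fusion expression by western blot.

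I wouldn't use this batch for contact counts or pool it with the spring data. Any of the 12 that also appeared in spring are probably among your strongest contacts, but the missing ones tell you nothing. The no-array controls should still be usable, and the spring results stand.

For the repeat, freeze several vials of a verified clone in your own building, streak fresh each time, and confirm by MeDIP-qPCR that the local peak is back near 20-fold before making libraries.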